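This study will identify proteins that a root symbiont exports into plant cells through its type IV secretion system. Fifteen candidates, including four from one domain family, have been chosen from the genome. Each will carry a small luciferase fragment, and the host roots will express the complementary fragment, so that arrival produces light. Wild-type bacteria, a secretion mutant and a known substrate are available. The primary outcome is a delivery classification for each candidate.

The customary design tags only the N-terminus to spare C-terminal signals, but it can miss substrates that need the opposite arrangement, even when expression is strong. We will therefore tag every candidate at each end separately, including all four family members, whose preferences may differ. Either fusion reproducibly exceeding tag-only background, with a clear fall in the mutant, will count as delivery. One negative orientation will be "inconclusive", and two expressed negatives with working controls will be "not detected". Because evidence is sparse and comes from CyaA, we will report how often our pairs disagree.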